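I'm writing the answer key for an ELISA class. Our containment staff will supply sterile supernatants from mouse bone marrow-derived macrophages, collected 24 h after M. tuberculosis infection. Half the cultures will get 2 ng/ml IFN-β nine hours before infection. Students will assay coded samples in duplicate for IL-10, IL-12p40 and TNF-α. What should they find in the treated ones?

The treatment has several hours to act alone before the trigger arrives. Pathway diagrams tend to mislead in that circumstance, since their arrows say nothing about how a cell changes in the meantime.

The tempting diagram here says that IFN-β induces IL-10, and IL-10 inhibits IL-12. A key built on it would predict less IL-12p40, and you could end up penalising the students who pipetted well.

With a nine-hour lead, expect all three cytokines to be higher than with infection alone, TNF-α less markedly than IL-12p40. The familiar fall in those two occurs when IFN-β is added at or shortly before infection. Leads of 8–12 h reverse it, although IL-10 still rises. Early exposure may prime the macrophages, but the key should call that a hypothesis. Since the reversal rests on little evidence, assay the batch yourself before class, and ask the staff for an extra set treated at the moment of infection. Give that set its own line in the key: IL-10 up, TNF-α down and IL-12p40 down by roughly two thirds.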